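A tag on one membrane protein pulls down its partner, yet tagging the partner brings back nothing, perhaps because that tag is buried. Insist on both directions and you discard real subunits.

Likewise, software finds drug pockets by counting clusters of simulated probes. Its cutoff from soluble proteins rejects real receptor pockets, probably because other sites compete for probes. Both rules demand something that true cases can lack.

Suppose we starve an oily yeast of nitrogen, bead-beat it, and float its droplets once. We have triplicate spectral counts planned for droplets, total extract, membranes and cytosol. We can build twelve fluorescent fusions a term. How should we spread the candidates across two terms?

Any schedule hides an entrance test, and whoever lacks the tested property never gets examined. Our tempting test is enrichment, the counterpart of the return pull-down or probe count. In crude algal preparations, a genuine major coat protein can be unenriched against every control, possibly because contaminants dilute it while shed protein enters the controls. Yeast may behave similarly, leaving its main coat proteins unscheduled.

So let the top 10% by length-normalised abundance qualify outright, set aside obvious contaminants, and fill term one from the top. Include a few unenriched proteins, whose localisation should test our suspicion before term two. Don't reshuffle for starvation induction or hydrophobic anchors. If droplets stain intact and the known coat protein is abundant, its ratio should neither set a cutoff nor send you back to the cultures.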